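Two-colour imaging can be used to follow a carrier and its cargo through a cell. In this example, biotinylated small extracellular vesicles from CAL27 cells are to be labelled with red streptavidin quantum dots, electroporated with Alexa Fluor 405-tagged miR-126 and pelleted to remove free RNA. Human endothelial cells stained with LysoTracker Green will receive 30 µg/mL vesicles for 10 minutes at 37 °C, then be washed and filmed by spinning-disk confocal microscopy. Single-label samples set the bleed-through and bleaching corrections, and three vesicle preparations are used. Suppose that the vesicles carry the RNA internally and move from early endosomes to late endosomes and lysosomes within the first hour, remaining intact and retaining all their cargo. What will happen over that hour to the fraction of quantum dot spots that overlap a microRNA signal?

The quantum dots mark the vesicle surface through biotin–streptavidin binding, while Alexa Fluor 405 marks the RNA inside. A small vesicle is below the resolution of a confocal microscope, so the two labels appear as one spot for as long as they travel together and both remain fluorescent.

The surrounding pH falls from roughly 6.5 in early endosomes to 4.5–5 in lysosomes. If this quenched the RNA's dye, retained cargo would seem to have been released. However, Alexa Fluor 405 is a sulfonated pyrene dye whose fluorescence is essentially unaffected by pH from about 4 to 10. Even if the vesicle interior acidified fully, it would stay visible. Bleaching and bleed-through are already corrected using the single-label samples.

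The fraction of quantum dot spots overlapping a microRNA signal will therefore stay roughly constant over the hour. Its starting value depends on loading and detection efficiency and need not be 100%. What will rise is the overlap of these double-labelled spots with LysoTracker Green as they reach late endosomes and lysosomes.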